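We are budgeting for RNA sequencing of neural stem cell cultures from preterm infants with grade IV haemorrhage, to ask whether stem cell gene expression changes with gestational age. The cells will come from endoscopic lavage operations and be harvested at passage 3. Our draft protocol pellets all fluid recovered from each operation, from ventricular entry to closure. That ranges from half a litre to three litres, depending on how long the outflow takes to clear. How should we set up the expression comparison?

Your pellets would combine each infant's original cerebrospinal fluid with a different amount of wash. Those sources give different cultures: at passage 3, roughly two thirds of cells carry CD133 when grown from the undiluted fluid, but only about a quarter when grown from lavage. Bulk sequencing averages over whichever cells are present, so a varying mixture could hide an age effect or imitate one. Fix the source first.

1. Have the surgeon attach a 50 mL syringe to the outflow channel and aspirate very gently before admitting any Ringer's solution. It should be capped and marked as the first draw.
2. Derive every line in the age comparison from that syringe only. Do not top up a small sample with lavage or substitute a lavage line for a failed one.
3. Without delay, centrifuge at 370 × g for 10 minutes. Red-cell removal is unnecessary.
4. Take up the pellet in DMEM/F12 supplemented with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL each of FGF2 and EGF, and 10 ng/mL LIF.
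5. Use either Matrigel or poly-L-ornithine/laminin for all donors, and pilot the initial density, which is not established. Renew the medium at 24–48 hours and seed later passages at 12,000 cells/cm².
6. At harvest, record CD133 by flow cytometry. Confirm that cells lack CD45 and mostly express SOX2, nestin and NKX2.1. Some CD34 does not by itself mean blood contamination.
7. If you want expression within the CD133-positive population, sort every line magnetically before extracting RNA.
8. Spread ages across library batches and model expression against gestational age, treating each infant as one replicate.

Support for this choice of fluid is still narrow and applies to preterm infants sampled at about 27–36 weeks. Verify it by growing separate lavage cultures from your earliest donors and comparing CD133 at matched passage. Expect wide variation between infants even with consistent collection.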